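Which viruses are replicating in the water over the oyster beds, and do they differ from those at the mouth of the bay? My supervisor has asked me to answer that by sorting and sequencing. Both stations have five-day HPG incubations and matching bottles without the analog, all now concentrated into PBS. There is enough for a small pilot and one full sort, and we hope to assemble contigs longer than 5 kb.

Wanting long contigs, my instinct is to get the DNA out of copper within half an hour. But I can only assemble what the sorter finds, and lightly tagged virions may never cross its threshold. It makes more sense to remove oxygen, which spoils the catalyst and drives the damage, and give the chemistry time.

So all buffers and stocks get argon first. The fresh mixture, about 250 µL, will hold CuSO₄ at 0.5 mM, THPTA at 2.5 mM, sodium ascorbate and aminoguanidine at 25 mM each, and AF647-picolyl-azide at a mere 0.1 µM. It will sit for six hours in a dark drawer, closed with hardly any headspace. That can yield stronger labeling with less background, and DNA good enough for multiple displacement amplification.

Some coastal water does fine with 30 minutes, so my pilot will cover both durations, each with a no-HPG partner, at unchanged settings. Unless the quick version clearly resolves the positives, I will keep six hours. Good contigs will not prove the genomes intact, so I will not claim that.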